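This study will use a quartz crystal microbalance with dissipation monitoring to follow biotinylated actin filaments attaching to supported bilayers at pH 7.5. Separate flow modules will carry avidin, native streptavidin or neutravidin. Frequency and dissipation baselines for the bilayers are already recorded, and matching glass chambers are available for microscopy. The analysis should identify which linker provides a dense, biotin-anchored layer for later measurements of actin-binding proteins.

The conventional design would rank all linkers in one high-salt buffer and treat the signal as specific binding, but salt also controls whether filaments reach the linker. Screening the attraction between positive avidin and negative actin can nearly abolish capture, making a usable linker look inactive. We will therefore assess loading and specificity separately.

1. We will assign 50 mM KCl to avidin, 1 M to native streptavidin, whose negative charge must be screened, and both concentrations to neutravidin.
2. Bilayers containing 0.1 mol% biotin-PEG lipid will be saturated with linker and rinsed. Every condition will have a partner subsequently blocked with free biotin.
3. Each sensor will be zeroed in its loading buffer, because salt itself shifts the readings.
4. Phalloidin-stabilised filaments, biotinylated on one monomer in six, will be handled with cut tips and introduced gently at 10–100 nM. Ten-minute additions will continue to a plateau, normally two to five rounds.
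5. After washing with five to ten module volumes of loading buffer, we will record frequency and dissipation shifts. These are only relative indicators, since soft layers carry water.
6. The glass chambers will be examined for stationary lines in TIRF and waving or hovering filaments in widefield. Hovering over sparse coverage will prompt lower salt for avidin or higher salt for streptavidin before further dosing. Over dense coverage, it will count as saturation.
7. Each response will be reported beside its blocked partner. Substantial retention on blocked avidin or streptavidin will lead us to use neutravidin.
8. Retention will be remeasured in the final assay buffer, against an actin-free baseline in that buffer.

We will accept a linker and salt pair that gives dense coverage, little control binding and stable retention. Support for the starting pairs is mainly qualitative imaging, so any move to intermediate salt, another pH or charged lipids will require a brief salt series with blocked partners.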